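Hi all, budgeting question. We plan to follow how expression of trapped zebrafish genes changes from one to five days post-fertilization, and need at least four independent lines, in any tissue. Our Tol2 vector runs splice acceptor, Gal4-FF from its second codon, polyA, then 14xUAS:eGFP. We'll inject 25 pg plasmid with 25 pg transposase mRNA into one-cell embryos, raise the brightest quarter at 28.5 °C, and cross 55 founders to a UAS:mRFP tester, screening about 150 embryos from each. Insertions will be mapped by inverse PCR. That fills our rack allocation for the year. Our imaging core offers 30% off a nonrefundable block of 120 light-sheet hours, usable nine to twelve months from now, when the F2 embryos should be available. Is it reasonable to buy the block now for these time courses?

The block only pays off if we have four usable lines on time, so let's see what that depends on. Tol2 with these doses is routine, and 150 embryos per founder should reveal even fairly mosaic germlines. Nine to twelve months is reasonable for F2 embryos, and slow inverse PCR need not delay imaging. Reporter persistence will blur decreases in expression, but that affects interpretation more than the booking.

Yield is the harder question. Fifty-five founders sounds ample if we think of familiar Gal4-FF traps, but those carry their own start codon and can make a free activator, often under a nearby enhancer. Ours starts at codon two. We need an insertion in an expressed gene, in the right orientation and reading frame, and we then get Gal4-FF fused to the front of some other protein. That fusion must be stable, reach the nucleus and still activate transcription. Gal4-FF is a milder activator than Gal4-VP16, so fusions that are scarce or partly impaired may never become visible. We cannot borrow the usual trapping rate, and we have no measured one for this vector.

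Does raising the brightest quarter reassure us? Not much, because GFP in injected embryos can come from unintegrated plasmid or leaky UAS activity. It may enrich for good injections without demonstrating heritable traps. The mRFP tester will identify real Gal4 activity, but it cannot rescue an inactive fusion. Accepting any tissue helps, yet with the racks full we have no second attempt if we get only one or two lines.

Paying 70% up front wins only if we expect to use more than 84 of the 120 hours. The screen may succeed, but I am fairly confident we cannot justify that expectation yet. Let's decline the block and book once the F1 screen shows four independent, mRFP-positive lines, even at full price.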